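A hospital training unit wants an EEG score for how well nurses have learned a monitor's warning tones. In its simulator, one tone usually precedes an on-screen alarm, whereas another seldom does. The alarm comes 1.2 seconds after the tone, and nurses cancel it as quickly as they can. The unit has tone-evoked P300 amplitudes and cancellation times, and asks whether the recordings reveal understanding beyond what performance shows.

Suppose a nurse who understands the tones gets ready after a fraction q of the reliable ones. Let readiness both shorten her response and add an amplitude U, while recognising the tone's meaning adds K regardless. If she never prepares after the other tone, then

mean(reliable) − mean(unreliable) = K + qU.

When K is near zero, a knowledgeable nurse who rarely prepares scores almost nothing. Two contrasts help separate the terms.

To approximate K, equalise readiness. Pair each correct unreliable-tone trial with an unused reliable-tone trial from the same nurse, with cancellation times within 5 ms. Average the reliable-minus-unreliable amplitudes, then repeat at 10 and 15 ms.

To expose U, fix the tone. Among reliable-tone trials, subtract the mean amplitude of the slowest third from that of the fastest.

If the first contrast disappears and the second resembles the raw difference, the score reflects acting on warnings, and understanding needs a quiz. If the first survives every tolerance, that supports sensitivity beyond speed. Laboratories disagree about this pattern, so check both contrasts, with confidence intervals grouped by nurse, before grading anyone.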